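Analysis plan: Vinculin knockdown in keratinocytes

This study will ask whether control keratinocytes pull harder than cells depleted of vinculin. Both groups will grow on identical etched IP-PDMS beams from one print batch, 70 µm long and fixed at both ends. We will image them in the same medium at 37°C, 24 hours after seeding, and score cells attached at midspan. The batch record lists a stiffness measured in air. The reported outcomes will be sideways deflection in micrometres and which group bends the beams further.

We will compare the deflections directly. The choice of calibration matters when bending is converted into an absolute force, because slender beams of this type measure about six times stiffer in air than in liquid. This study reports only displacement and the order of the groups. Both groups load identical beams at the same position in the same medium, so a larger deflection means a harder pull whatever the stiffness is. The batch value does not enter the analysis, and no further calibration is needed.

An analyst blinded to group will measure each beam's midpoint displacement from its unloaded position. We will average the cells within each group for every independent culture preparation and treat the preparation as the unit of replication. We will then calculate the control minus knockdown difference for each preparation and report the mean difference in micrometres with its 95% confidence interval.

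If that interval lies wholly above zero, we will conclude that control keratinocytes pull harder than the knockdown cells.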